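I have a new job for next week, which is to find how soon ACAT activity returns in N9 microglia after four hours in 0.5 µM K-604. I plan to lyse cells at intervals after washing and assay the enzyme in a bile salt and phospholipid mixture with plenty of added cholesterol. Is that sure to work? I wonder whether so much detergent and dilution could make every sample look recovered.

For this drug in these cells, I can rely on it. Inhibition from sub-micromolar K-604 treatment is still detectable after detergent lysis and dilution into mixed micelles. Activity then comes back to vehicle levels once the cells have had roughly an hour without drug. Pulsing intact cells with oleate would avoid the detergent, but their esterification climbs well past vehicle after washout, so it would not time the enzyme's return.

I'll wash drug and vehicle wells alike, collecting before the wash and 30, 60 and 120 minutes after it. Each well of a six-well plate gets 75 µL of lysis buffer (50 mM Tris, 1 mM EDTA, 1 M KCl, 2.5% CHAPS, protease inhibitors). Then 10 µL goes into 100 µL of micelles (11.1 mM phosphatidylcholine, 1.8 mM cholesterol, 9.3 mM taurocholate) for ten minutes at 37°C with radiolabeled oleoyl-CoA. After extraction and TLC, I'll express ester counts per milligram of protein as a percentage of time-matched vehicle.

The unwashed sample will give me my inhibited starting point. I'm going ahead as planned.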